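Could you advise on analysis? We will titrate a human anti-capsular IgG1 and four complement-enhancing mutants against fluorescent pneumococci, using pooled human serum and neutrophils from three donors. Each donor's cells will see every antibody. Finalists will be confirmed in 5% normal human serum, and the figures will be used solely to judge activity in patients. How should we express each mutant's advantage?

Donor variation needn't confound this, since every comparison can be made within a donor.

An advantage measured with one host's components may shrink in a different host. Human serum can overstate a mutant's lead for a mouse study, because a seemingly inactive parent can protect mice, probably helped by their complement.

Your figures, however, concern patients, and for that purpose human serum is the right choice. Go ahead. For each donor, divide the parent concentration by the mutant concentration that gives equal uptake. If the parent never reaches that level, report a lower bound. Show the three donors' ratios alongside the raw fluorescence curves.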